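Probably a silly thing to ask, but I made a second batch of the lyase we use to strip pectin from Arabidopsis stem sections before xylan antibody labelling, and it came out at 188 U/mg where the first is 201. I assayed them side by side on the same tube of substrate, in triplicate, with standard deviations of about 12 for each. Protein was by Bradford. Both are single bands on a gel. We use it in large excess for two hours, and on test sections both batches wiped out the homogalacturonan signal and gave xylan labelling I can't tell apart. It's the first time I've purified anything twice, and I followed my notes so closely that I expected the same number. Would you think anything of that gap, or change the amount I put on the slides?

I wouldn't think anything of it, and I'd put the same amount on the slides. The batches differ by about 6%, and with triplicates and standard deviations of 12, a gap of 13 U/mg is well within assay scatter. The Bradford alone can easily vary by 5 to 10%, so even one batch measured twice could give you those two numbers.

Your test sections are the evidence that matters most. Both batches remove the homogalacturonan signal and give the same xylan labelling, and with a large excess for two hours, even a real 6% difference would have no practical effect. Getting this close on your first repeat purification means your notes work.

There's no need to assay it again. Label batch two with its date and activity, store it in small aliquots as you would the first, and carry on. If you have some of batch one left, save an aliquot as a reference for the next prep.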